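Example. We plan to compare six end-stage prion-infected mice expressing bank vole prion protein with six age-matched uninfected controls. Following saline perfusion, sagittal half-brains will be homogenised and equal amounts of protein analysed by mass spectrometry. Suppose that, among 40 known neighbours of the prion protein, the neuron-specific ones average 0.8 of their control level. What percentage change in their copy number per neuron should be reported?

Let's start with what 0.8 measures. We load equal amounts of protein, so it describes these proteins' share of total brain protein. To reach copies per neuron, we also need to know how many neurons supplied each microgram. At end stage, prion disease has killed neurons, stripped synapses and expanded astrocytes and microglia, so we can't assume that number is unchanged.

How large a shift would explain everything? As a rough estimate, we give a healthy brain 100 units of protein, 50 neuronal and 50 from everything else. If we lose a fifth of the neurons and leave the survivors untouched, the neuronal share becomes 40 out of 90, or 0.89 of control. If reactive glia add another 10 units, it becomes 40 out of 100, exactly 0.8. Neuron loss varies by region and strain and may be smaller across a half-brain, but these changes are on the same scale as our signal and could explain much or all of it. Perfusion removes blood and does nothing to correct this.

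We also have to consider what the surviving neurons lose. Many neighbours of the prion protein sit on axonal and synaptic membranes, which degenerate before cell bodies die. Losing a fifth of that membrane could give a similar result. That would be a real fall per neuron, but it would not show selective removal of these proteins.

We therefore can't report a percentage change per neuron. We can report that these proteins are 20% lower relative to total protein, most likely largely because of altered tissue composition. Next we should compare them, in the same dataset, with many neuron-specific proteins that are not neighbours, matched for synaptic or membrane location. If those also sit near 0.8, there is no selective loss. A true per-neuron figure needs absolute amounts per half-brain and neuron counts, for example by stereology on the other half.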